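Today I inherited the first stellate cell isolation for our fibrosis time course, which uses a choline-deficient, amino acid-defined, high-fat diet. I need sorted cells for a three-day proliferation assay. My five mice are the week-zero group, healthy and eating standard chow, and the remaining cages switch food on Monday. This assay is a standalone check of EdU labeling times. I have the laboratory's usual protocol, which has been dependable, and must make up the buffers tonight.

The diet named on the project makes me pause. After roughly 9–15 weeks on it, livers can seed cultures with bacteria, probably from the gut, however carefully I work. For those animals I would put antibiotics in every buffer starting with digestion. I would also strengthen the enzymes and watch for delicate, droplet-laden cells that glow green and seem to be stellate.

But my five mice have never eaten it. They are ordinary chow donors, with no diet-induced injury to bring on any of that. Nor are these cultures matched controls for the later diseased preparations, which would have been a reason to give them the same antibiotic exposure. They only serve to settle the labeling time.

So I'll make the usual buffers tonight. Tomorrow I'll perfuse with EGTA, digest at normal strength, separate on Nycodenz and sort the blue-fluorescent cells using the 405 nm laser. I'll count them in a hemocytometer, plate them in our regular medium and look in on them as I always do while testing the EdU pulses.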